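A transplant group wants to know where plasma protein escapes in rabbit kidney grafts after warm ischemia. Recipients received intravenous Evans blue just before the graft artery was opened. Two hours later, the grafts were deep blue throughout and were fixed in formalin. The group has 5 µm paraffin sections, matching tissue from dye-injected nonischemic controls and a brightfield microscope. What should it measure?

Most people would first count blue tubules. But gross color comes from millimeters of fresh tissue, whereas a section is micrometers thick and solvent-washed. Either difference might explain why leaked dye can disappear while newly arrived blood stays blue. A colorless tubule therefore cannot exclude leak.

Fixation retains albumin, the dye's carrier, so immunostain for that. For each zone, leak score = 100 × tubules with luminal or diffuse cytoplasmic albumin / tubules examined. Reserve dye for gross leak and blood entry. Evidence is limited to qualitative rat observations, so compare adjacent stained and unstained rabbit sections.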